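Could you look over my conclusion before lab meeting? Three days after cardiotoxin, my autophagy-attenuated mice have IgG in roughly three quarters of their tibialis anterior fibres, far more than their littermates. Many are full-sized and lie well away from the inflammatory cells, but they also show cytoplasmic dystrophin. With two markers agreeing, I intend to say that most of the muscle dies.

Rescore the positive fibres blind, calling them leaky wherever size and shape are normal, nuclei are peripheral and no infiltrate surrounds them. Reserve necrotic for those surrounded or invaded by cells, and report each as a percentage of all fibres. Both IgG entry and dystrophin internalisation can occur in fibres that apparently survive, so their agreement cannot establish death.

Evidence for survival is still slim, so check that region around day 6. Full-sized, IgG-negative fibres with peripheral nuclei support recovery, while small, centrally nucleated fibres expressing embryonic myosin indicate replacement.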